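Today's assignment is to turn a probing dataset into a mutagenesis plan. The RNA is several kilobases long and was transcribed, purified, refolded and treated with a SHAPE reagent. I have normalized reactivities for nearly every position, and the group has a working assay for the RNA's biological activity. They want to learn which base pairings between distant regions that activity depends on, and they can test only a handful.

What did the reagent actually see? It mostly saw whichever conformation prevails after refolding. A pairing needed for one brief step, or held by a protein, may have been absent, with its strands exposed or paired nearby. Restraints would then steer the prediction away from it, and suboptimal structures would inherit the same bias.

I therefore need a second source of candidates, which is a fold without the reactivities. I'll run and sample both versions on the whole sequence with unlimited pairing distance. Then I'll sort the long-range helices into shared, restrained-only and unrestrained-only groups, and give each group some tests. Ranking by pairing probability must stay within groups, since averaging would bury anything unique to one run.

I must resist striking out unrestrained-only candidates for high reactivity or a local partner. Reprobing the same preparation couldn't exclude them either. The deciding evidence is a compensatory double mutant whose relative activity clearly beats each single and their product. Support for this wider search is thin, so I'll track which groups deliver.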